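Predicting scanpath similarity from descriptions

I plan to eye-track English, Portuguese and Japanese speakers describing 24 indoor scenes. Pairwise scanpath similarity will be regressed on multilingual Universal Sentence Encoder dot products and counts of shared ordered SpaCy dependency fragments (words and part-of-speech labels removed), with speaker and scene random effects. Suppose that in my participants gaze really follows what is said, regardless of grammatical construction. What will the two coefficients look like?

The multilingual Universal Sentence Encoder places sentences in a shared space where similar meanings lie close together, even across languages. Dependency fragments stripped of words and part-of-speech labels record the shape of a sentence, with little information about which objects it mentions. Entering both scores in one regression estimates each one's association with scanpath similarity while holding the other constant.

The scores will overlap somewhat, because people saying similar things sometimes build similar sentences. For that to prevent their separation, they would have to move almost in lockstep, or the fragments would have to carry substantial content that the encoder misses. Neither seems likely here. English, Portuguese and Japanese, with Japanese being verb-final, supply many pairs with similar meaning and different structure. Within a language, the same structure can describe entirely different objects. Moderate correlation will mainly widen the standard errors, and the random effects absorb general differences among speakers and scenes.

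Under your supposition, the semantic coefficient should be clearly positive, and the syntactic coefficient should be near zero and much smaller on a standardised scale. Syntax may correlate positively with gaze similarity when examined alone, but most of that association should disappear once meaning is included. Because the encoder measures meaning imperfectly, a slight remainder is possible, but the overall pattern will be that people who say similar things scan similarly, with sentence structure adding little.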